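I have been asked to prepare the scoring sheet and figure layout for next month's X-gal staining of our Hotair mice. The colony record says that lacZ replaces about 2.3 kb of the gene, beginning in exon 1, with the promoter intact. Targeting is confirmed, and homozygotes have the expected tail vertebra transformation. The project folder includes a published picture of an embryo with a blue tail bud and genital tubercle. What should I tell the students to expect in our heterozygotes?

I should tell them to expect little or no specific staining. Our breakpoints match the near-complete Hotair replacement, which fails as a reporter despite keeping the promoter. The tail bud and genital tubercle pattern belongs to the small replacement starting in exon 2, so I must check which allele that picture shows. Our vertebral phenotype is no reassurance, because both alleles cause it. Our deletion may remove regulatory or splicing elements, although that explanation is untested.

The figure layout can wait for a pilot. I will stain about five heterozygotes near embryonic day 12.5 for up to 24 hours, with wild-type littermates and a proven lacZ line. The sheet needs a box for "no specific staining." I will also check Hotair RNA in wild types of the same stage.

If the control turns blue and the RNA is present while our embryos stay blank, I will suspect the allele. We would keep it for phenotyping and map expression by in situ hybridization or with the exon 2 line. I won't condemn our other exon 1 reporters, since the direct evidence of failure comes from this locus alone.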